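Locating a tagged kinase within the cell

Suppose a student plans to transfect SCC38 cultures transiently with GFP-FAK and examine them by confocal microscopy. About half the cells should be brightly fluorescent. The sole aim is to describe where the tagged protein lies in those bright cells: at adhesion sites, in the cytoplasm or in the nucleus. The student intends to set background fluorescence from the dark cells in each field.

The dark cells here supply only an optical background. They would be a poor baseline for behavior, because in partly transfected SCC38 spheroids GFP-FAK promotes detachment mainly among reporter-negative cells. Comparing green cells with their dark neighbors then reverses the apparent effect, and separate reporter-only cultures are required.

Locating a bright protein involves no such comparison. How firmly a dark cell holds on to its neighbors has no bearing on its use for measuring autofluorescence. If some dark cells express a little GFP-FAK, they raise the threshold slightly, which only makes the test for real signal stricter.

Image bright and dark cells with identical laser power and detector settings, avoiding saturation. Measure the green intensity in several dark cells per field, and set the threshold just above their range. In each bright cell, record which compartments exceed it, using a nuclear stain and an adhesion marker as landmarks. The student should proceed as planned, taking the background from the dark cells on the same coverslip.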